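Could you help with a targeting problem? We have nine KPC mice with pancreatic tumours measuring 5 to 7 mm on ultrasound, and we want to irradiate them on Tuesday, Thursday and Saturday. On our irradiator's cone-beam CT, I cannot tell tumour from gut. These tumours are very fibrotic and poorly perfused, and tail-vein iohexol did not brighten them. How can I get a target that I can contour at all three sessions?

The natural first move is to add projections, but that will not separate tissues of such similar density. Use the liver agent Fenestra LC instead. Despite poor perfusion, it accumulates slowly in KPC tumours, whereas iohexol clears within minutes.

Inject the supplier's dose intravenously on Monday and scan 24 hours later. The wait matters most, because at one hour you would mainly see vessels. Try 60 kV, 0.8 mA and 1440 projections, allowing roughly 6 cGy per scan.

Look for a patchy mass, as bright as liver in places and as dim as kidney in others. Separate it from liver and spleen by shape and position. Contour the dim patches too, since thresholding could leave tumour untreated.

One dose can last at least six days, so check what remains on Thursday and Saturday before reinjecting. Expect the border to become the brightest part.

The evidence is qualitative and comes from few animals, so first confirm enhancement in two or three of your mice against ultrasound. Brightness may not distinguish cancer from adjacent diseased pancreas.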